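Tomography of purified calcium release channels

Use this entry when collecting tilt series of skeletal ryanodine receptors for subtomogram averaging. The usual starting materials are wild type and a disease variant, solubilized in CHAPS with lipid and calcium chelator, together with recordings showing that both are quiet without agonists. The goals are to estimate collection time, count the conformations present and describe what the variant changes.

1. Treat the preparation as a possible activator. Quiet recordings suggest closed particles, yet CHAPS with lipid can leave a sensitized variant mostly open while wild type stays closed. This happens before freezing, so tomography inherits it. Nanodiscs are no automatic cure, because fluorinated detergents used to correct their preferred orientation also affect gating.

2. Record both proteins in bilayers with 2 mM ATP at 40 nM free calcium. Mild stimulation separates channels that look alike at rest. If the variant is far more active, allow for an open majority.

3. Keep detergent, buffer, grid support and processing identical. Otherwise, differences in populations cannot be attributed to the variant.

4. Classify a pilot, then budget N/(p × f) tilt series. Here N is the particles required, p is usable particles per series and f is the fraction in the rarest state you want. Add a margin, since the variant may resolve poorly. A usable closed class may never emerge.

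5. If you need both states, try calcium-free calmodulin in both samples. It can produce mixed populations, although it need not shift variant and wild type in the same direction.

6. Assign states from the inner helices and gate radius, because an intermediate cytosolic shell can sit above an open pore. If your averages do not resolve the pore, leave the state unassigned and collect single-particle data.

7. Compare closed with closed and open with open, so that gating movements are not mistaken for mutation effects. Inspect even a small closed class, which may hold the largest differences.

8. Confirm that open fractions follow the same order as stimulated bilayer activity. The values need not agree, and fractions must not be reported as physiological open probabilities.

The evidence rests on one mutation, with detergent the probable but unproven cause. Use your own controls to establish the bias for each new variant or detergent.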